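To identify proteins, analysts can clump them onto beads and cut them into measurable fragments with an enzyme. An overnight digest at room temperature finds fewer proteins than a brief, hot one with a heat-stable enzyme, possibly because the clumps remain closed to attack.

To test antibiotics, researchers implant bacteria-coated tubing under rodent skin. An active drug can look useless in intact tubes, probably because tissue plugs keep it out, so the tubes are split beforehand. In both jobs, a weak response may mean that agent and target never met.

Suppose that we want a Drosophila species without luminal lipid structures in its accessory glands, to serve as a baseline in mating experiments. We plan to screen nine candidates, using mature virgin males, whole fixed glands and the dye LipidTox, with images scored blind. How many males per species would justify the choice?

Here too, the agent must get inside something, and failure to enter looks like a negative result. The dye corresponds to the enzyme or drug, and the gland wall to the clump or plug. That wall can block staining in one species and allow it in the next, so our baseline might be rich in lipid.

No number of intact glands can establish absence. Call dark species unknown, and spend the extra males on punctured glands, restained at 1:50 for an hour beside a punctured positive species. Accept a candidate only if its secretion remains in place, stays negative with both LipidTox and LysoTracker Deep Red, and shows no comparable structures by label-free microscopy.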